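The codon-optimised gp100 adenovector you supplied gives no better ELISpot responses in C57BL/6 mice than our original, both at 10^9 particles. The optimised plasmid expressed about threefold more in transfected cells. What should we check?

The likeliest explanation is that 10^9 particles puts both vectors near the response plateau, where threefold more antigen makes little difference. I'd compare them at 10^7, 10^8 and 10^9 particles, with five mice per group and ELISpot at day 14. An advantage may show at the lower doses.

Before injecting, check these:

- Compare infectious titres side by side, since equal particle counts can hide severalfold differences. If they differ, dose by infectious units.
- Confirm that the expression gain carries over to the virus. Infect a non-complementing line such as A549 at matched multiplicities, say 10 and 100, and blot for gp100 at 24 to 48 hours. If the gain has gone, sequence the cassette.
- Check the species of both inserts and your peptide. Mouse gp100 primes poorly in C57BL/6 mice because its 25-33 epitope binds H-2Db weakly, which codon optimisation cannot fix. Human gp100 primes better, but test recall with both peptides.
- If wells exceed roughly 400 spots, repeat with fewer cells, because crowding hides differences.

If titres and expression check out and the dose curves still overlap, either vector is fine to use in these mice. A heterologous prime and boost, or the human epitope if you're using mouse gp100, is then more likely to help. Expression could still matter in a weaker format, since even at low adenovirus doses each transduced cell may make ample antigen. If you also plan a DNA or mRNA vaccine, compare the inserts at a low dose in that format before dropping the optimised one.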